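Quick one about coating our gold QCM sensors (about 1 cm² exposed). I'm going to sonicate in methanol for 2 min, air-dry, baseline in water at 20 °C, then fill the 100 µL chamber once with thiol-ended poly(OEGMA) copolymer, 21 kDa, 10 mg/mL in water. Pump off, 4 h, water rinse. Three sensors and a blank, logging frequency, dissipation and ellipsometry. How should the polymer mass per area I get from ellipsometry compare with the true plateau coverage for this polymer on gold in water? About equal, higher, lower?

It should be about equal, within the uncertainty of the ellipsometric model.

With one fill and the pump off, the natural question is whether the solution runs short of polymer before the gold is covered. Your 100 µL at 10 mg/mL contains 1 mg. A layer of 21 kDa chains grafted from water will typically hold a few tenths of a microgram per square centimetre, or roughly 1 µg/cm² at a generous estimate. You therefore have at least around a thousandfold excess, and coating the sensor lowers the concentration by only about 0.1% or less.

Delivery without flow is also fast enough. A layer of solution just 1 µm thick contains 1 µg/cm², and chains this size diffuse that distance in a small fraction of a second. What slows the coating is that the attached chains crowd out newcomers, and pumping more solution past would not change that. Four hours at this concentration should bring you to the practical plateau, with at most a slow creep remaining, which you will see as the frequency trace levelling off. The rinse then removes loose polymer and leaves the sulfur-anchored layer.

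For the mass, fit against each sensor's own bare-gold baseline. If you measure in water, use the de Feijter relation with the polymer's refractive index increment, roughly 0.13 mL/g. Thickness and refractive index are hard to separate for such a thin layer, but their errors largely offset in the mass. If you measure dry, multiply thickness by polymer density.

Expect the QCM mass to be higher, quite possibly severalfold, because it includes the water moving with the layer. The ellipsometric value, averaged over your three sensors, is the one to report as polymer coverage.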